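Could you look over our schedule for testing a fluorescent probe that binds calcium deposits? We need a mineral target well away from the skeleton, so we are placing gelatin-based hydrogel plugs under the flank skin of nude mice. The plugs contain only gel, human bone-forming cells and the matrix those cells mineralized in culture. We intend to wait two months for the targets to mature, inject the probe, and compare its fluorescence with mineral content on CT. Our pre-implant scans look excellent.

Waiting two months could leave your probe with nothing to bind, making a good probe look useless. With no osteoinductive factor, plugs like these tend to hold mineral for roughly three weeks and can lose it after about five, however good they looked beforehand. I would proceed as follows.

1. Run a few implants ahead of the main group, because this window rests on limited evidence and may shift with your donor and gel. Take a baseline CT and repeat it weekly through week 5, keeping one threshold and including a hydroxyapatite phantom.
2. For each plug, calculate retention as (mineralized volume × mean mineral density) ÷ its baseline mineral content.
3. Plan probe injections and paired CT for weeks 1 to 3, finishing sooner if pilot retention is already falling substantially.
4. Harvest by week 3 and stain sections to verify that the fluorescence coincides with mineral.
5. If you need repeated dosing over months, include BMP-2 when you implant. The resulting bone may be partly made by mouse cells, so check its origin if that matters.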